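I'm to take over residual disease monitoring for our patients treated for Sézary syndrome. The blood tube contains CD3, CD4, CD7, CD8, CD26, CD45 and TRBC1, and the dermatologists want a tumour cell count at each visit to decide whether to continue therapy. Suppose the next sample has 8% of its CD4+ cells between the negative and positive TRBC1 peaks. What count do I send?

I can't count that 8% as tumour. TRBC1 alone often makes benign and malignant cells look spuriously dim, so the position identifies neither a clone nor its isoform.

I'll gate on the patient's known phenotype, such as CD7 and CD26 loss, and stain TRBC1 and TRBC2 together. Over 85% of one isoform among at least 200 events shows restriction.

Without TRBC2, the subset stays indeterminate pending another clonality assay, unless our expert sees one peak across a distinct, independently gated population. I'll order the dual stain and base the count on whichever abnormal population proves restricted.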